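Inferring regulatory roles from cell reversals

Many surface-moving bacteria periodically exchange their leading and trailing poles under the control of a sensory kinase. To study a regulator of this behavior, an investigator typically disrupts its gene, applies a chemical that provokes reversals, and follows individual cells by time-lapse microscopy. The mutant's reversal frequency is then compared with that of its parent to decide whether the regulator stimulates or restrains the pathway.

The answer can depend on the dose. One might expect an inhibitor mutant simply to reach the normal plateau early. However, Myxococcus xanthus cells with a defective FrzE receiver domain outpace wild type under weak stimulation and almost stop reversing under strong stimulation. A single high dose therefore makes this brake look like an essential activator.

A sound analysis titrates each strain, with a kinase null, from zero through the wild-type plateau. Doses are clustered near half the plateau dose, curves are allowed to fall, and strains are compared on both sides of any crossing.

A collapse is then tested by deleting a nonessential amplifier, such as FrzZ. Switching should return if signal was excessive and remain rare if it was insufficient. Reproducing the collapse with a hyperactive receptor instead of the chemical excludes toxicity. Rates are calculated as reversals confirmed by a polarity marker, divided by tracked time.

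Over-signaling remains a genetic inference without an established mechanism. In other pathways, particularly those with graded outputs, inversion should be tested before it is assumed.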